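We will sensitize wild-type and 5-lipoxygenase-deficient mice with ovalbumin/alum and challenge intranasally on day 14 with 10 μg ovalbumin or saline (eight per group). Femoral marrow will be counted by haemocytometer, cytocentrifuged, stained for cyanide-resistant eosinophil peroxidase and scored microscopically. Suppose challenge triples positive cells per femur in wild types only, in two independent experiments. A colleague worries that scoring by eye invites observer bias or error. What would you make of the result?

Let's imagine our conclusion proved wrong despite clean saline controls, and work backwards. Could our eyes have created the effect? We would have to overcall positives about threefold in challenged wild types alone, in both experiments. Cyanide suppresses neutrophil myeloperoxidase while eosinophil peroxidase still gives a strong deposit, so few cells are ambiguous. Borderline calls might shift counts by roughly 10 to 20%, far short of tripling them.

Next we look at the multiplier, because positives per femur depend on total marrow recovery. Uneven flushing adds scatter, but it would have to favour one group of eight enormously, twice. We can also see whether the percentage of positive cells rose in the data we already have.

Finally, could the deficient mice have eosinophils that we cannot stain? Losing 5-lipoxygenase removes leukotriene synthesis and gives us no reason to expect loss of granule peroxidase. Positive cells in their saline group would confirm this.

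So we take the result at face value: challenge expands the marrow eosinophil population, and that response requires 5-lipoxygenase in this model. Observer error is not a credible explanation. Whether the enzyme acts during sensitization, in the airway or in the marrow is our next question.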